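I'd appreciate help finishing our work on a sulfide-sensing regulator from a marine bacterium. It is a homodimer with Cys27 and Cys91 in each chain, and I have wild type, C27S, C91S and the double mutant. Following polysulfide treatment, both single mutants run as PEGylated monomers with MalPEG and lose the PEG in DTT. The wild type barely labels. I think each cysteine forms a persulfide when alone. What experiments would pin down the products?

Your priority is to see the treated mutants before MalPEG touches them. Either could be completely dimerized through a sulfur bridge and still give those bands, because labeling can open such bridges. So far, you can claim only DTT-reversible adducts compatible with persulfides or labile bridges.

Start with each of your four constructs at 20 µM, pH 8. Make reduced (1 mM DTT), oxidized (5 mM CuCl₂) and polysulfide (0.5 mM) samples, allowing 15 minutes at 30 °C. From every tube, take an aliquot that stays unlabeled, a second for 1–5 mM MalPEG, and a third for MalPEG and then excess DTT. Skip boiling and load them together on non-reducing SDS-PAGE.

Now scan the unlabeled lanes. Dimer intensity divided by the sum of dimer and monomer is your crosslinking estimate. Neither efficient labeling nor a well-behaved copper control can stand in for it, as ordinary disulfide dimers stay intact in MalPEG.

If a mutant starts as monomer and picks up removable PEG, a persulfide or longer chain is reasonable. If it starts as dimer and ends as PEGylated monomer, suspect bridge cleavage. If the dimer persists until you add DTT, it fits a disulfide. Keep the verdicts separate, since losing one cysteine can send the other to a neighboring subunit, and your mutants may differ from each other and from wild type.

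Then collect intact masses with and without iodoacetamide. Allow 32 Da per sulfur and 57 Da per alkylation, making 89 Da for a captured persulfide. Search the dimer region as well, and don't let MALDI monomer peaks overrule the gel. If your poorly labeling wild type is monomeric, added sulfur without alkylation would favor an internal polysulfide bridge over a disulfide.

Describe any cleavage cautiously, because its mechanism is inferred from sparse, qualitative evidence. Leftover polysulfide may contribute, but desalting is not a proven remedy, so keep the unlabeled lane even if you desalt.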